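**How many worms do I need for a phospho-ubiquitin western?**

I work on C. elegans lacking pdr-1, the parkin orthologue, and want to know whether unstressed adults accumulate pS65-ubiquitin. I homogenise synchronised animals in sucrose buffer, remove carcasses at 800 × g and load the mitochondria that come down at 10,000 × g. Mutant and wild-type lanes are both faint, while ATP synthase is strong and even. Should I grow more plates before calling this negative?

**Best answer:** Try lysing whole worms in detergent first. Growing more will not fix a preparation that leaves out the mitochondria you care about.

In Drosophila parkin nulls, basal pS65-ubiquitin is obvious in total extracts yet barely raised in crude mitochondrial pellets. It decorates bloated, disrupted organelles, which may sink during the clearing spin or shatter into pieces too small to collect. Those explanations are tentative, and I cannot say that worms share the problem. However, your ATP synthase band does not exclude it, because the affected fly mitochondria have lost much of their ATP5A subunit.

Here is how to find out:

1. Harvest mutant, wild-type and pink-1-null adults of the same age, and wash off the bacteria. Split each harvest in two.
2. Put one half directly into about 180 µL of ice-cold RIPA with protease and phosphatase inhibitors. This is the crucial change, since nothing from the broken animals gets discarded before meeting detergent.
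3. Start with three 10-second rounds of bead-beating, chilling in between. These are fly settings, so check under a microscope that the cuticles have broken. Give the tubes 10 minutes on ice.
4. Spin for 5 minutes at 21,000 × g. Move 90 µL of supernatant to a fresh tube, spin for another 10 minutes and recover 50 µL.
5. Run 30 µg in LDS buffer and quantify against a total-protein stain. Disregard bands that also appear in pink-1 nulls.
6. Fractionate the other half your usual way, but load the carcass pellet and supernatants too, alongside the direct extract for each strain.

If a difference appears in whole worms and shrinks in the mitochondrial pellet, use whole worms from now on. If everything stays faint, verify the antibody with a positive control and report no detectable increase. Trace amounts can lie below the reach of a western.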